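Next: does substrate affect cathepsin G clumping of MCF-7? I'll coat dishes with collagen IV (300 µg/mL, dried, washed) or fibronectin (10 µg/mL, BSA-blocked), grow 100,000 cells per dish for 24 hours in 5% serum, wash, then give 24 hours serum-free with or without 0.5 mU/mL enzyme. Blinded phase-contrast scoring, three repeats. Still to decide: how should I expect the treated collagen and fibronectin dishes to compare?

The obvious expectation is more clumping on fibronectin. Cells gather when their grip on the substrate weakens relative to their E-cadherin contacts with each other. Fibronectin is readily cleaved by cathepsin G, and 10 µg/mL gives only a thin adsorbed layer. Collagen IV dried from 300 µg/mL should provide a much heavier coat, whose triple-helical integrin-binding sites are comparatively resistant to this enzyme.

What could undo that contrast is the first day in serum. Serum supplies vitronectin and fibronectin, which could adsorb to the unblocked collagen dishes and make the two surfaces more alike. To erase the difference, though, these proteins would have to replace collagen as the cells' main anchorage. That is unlikely with so much collagen present and with MCF-7 carrying collagen-binding integrins. Even if the enzyme removed the adsorbed proteins, the cells would still have collagen to hold. Serum also contains protease inhibitors, but both sets of dishes are washed and treated serum-free, so little should remain in either.

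The straightforward expectation holds. After 24 hours, treated cells on fibronectin should have drawn into compact, multicellular clumps with bare areas between them, while treated cells on collagen IV should stay largely spread, with much less clumping. Enzyme-free dishes should retain the usual flat MCF-7 islands, giving each substrate its own baseline for the blinded scores.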